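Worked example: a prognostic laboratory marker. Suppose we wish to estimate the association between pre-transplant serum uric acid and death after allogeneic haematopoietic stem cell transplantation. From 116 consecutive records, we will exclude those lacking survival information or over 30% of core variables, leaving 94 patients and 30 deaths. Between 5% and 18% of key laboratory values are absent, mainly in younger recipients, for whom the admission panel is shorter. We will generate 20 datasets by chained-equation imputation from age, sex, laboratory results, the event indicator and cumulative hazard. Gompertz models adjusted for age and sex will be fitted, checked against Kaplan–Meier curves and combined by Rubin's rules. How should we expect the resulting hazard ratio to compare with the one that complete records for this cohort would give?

Multiple imputation was developed for survey data in which recorded characteristics explain who has missing answers. It relies on missing values resembling observed ones once those characteristics are accounted for, so I need to ask whether these laboratory records behave that way.

Clinical tests are often ordered because someone looks ill, which could make absence depend on the unmeasured result. Here, though, the gaps mainly follow a shorter admission panel for younger recipients, and age is in both the imputation and analysis models. Selective ordering would have to be strong to matter with at most 18% missing, and nothing suggests that it is. I would only check that enough younger patients have measurements to support the age relationship.

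Survival data add another requirement, because imputing without the outcome would dilute the association. Including the event indicator and cumulative hazard deals with that. The approximation can leave slight attenuation, but it should be small with a moderate effect and about a third of patients dying. Any imperfection in the Gompertz shape would affect the complete-record fit in much the same way.

The 22 exclusions could matter for generalising to all 116 patients if exclusion depended jointly on uric acid and survival. They do not affect the comparison within the 94, which is the cohort that imputation addresses.

I therefore expect the pooled hazard ratio to be close to the one that complete records for these 94 patients would give, with no important systematic shift and a slightly wider confidence interval. As a rough estimate, 30 deaths give a standard error of 0.18 for the log hazard ratio per standard deviation of uric acid. The missing values would increase that by about 3% to 10%, and might move the hazard ratio by roughly 5% to 10% in either direction by chance.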